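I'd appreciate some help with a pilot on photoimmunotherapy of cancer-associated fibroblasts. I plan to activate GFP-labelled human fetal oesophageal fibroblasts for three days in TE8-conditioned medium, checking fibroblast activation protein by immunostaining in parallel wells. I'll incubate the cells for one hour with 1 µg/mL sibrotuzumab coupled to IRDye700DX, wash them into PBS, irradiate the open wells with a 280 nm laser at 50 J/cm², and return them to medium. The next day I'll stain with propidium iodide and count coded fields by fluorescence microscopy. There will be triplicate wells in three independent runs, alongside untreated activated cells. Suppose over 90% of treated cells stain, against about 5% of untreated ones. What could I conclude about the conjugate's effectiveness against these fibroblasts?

You could conclude nothing about the conjugate, because that irradiation should kill the fibroblasts by itself.

IRDye700DX is activated for photoimmunotherapy at about 690 nm. Light at 280 nm is short-wave ultraviolet, absorbed directly by DNA and proteins. Doses of roughly tens of millijoules per square centimetre are lethal to cultured cells, and 50 J/cm² is around a thousand times that. Open wells and PBS offer almost no shielding, so I would expect over 90% staining with or without antibody. Your untreated cells receive neither light nor conjugate and cannot reveal this. Toxicity from the conjugate in the dark is unlikely after an hour at 1 µg/mL.

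Check whether 280 nm is a slip in the protocol, and use a source near 690 nm, where 50 J/cm² is a reasonable dose. Run untreated, light-only, conjugate-only and combined wells, all with the same time in PBS. Killing confined to the combination would demonstrate light-activated cytotoxicity, and protection by excess unlabelled sibrotuzumab would show that it depends on binding to FAP.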